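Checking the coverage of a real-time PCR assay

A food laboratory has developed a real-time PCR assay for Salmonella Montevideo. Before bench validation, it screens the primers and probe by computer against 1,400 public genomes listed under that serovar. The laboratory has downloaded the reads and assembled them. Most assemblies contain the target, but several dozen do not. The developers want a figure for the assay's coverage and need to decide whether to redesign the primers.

Counting every missing target as an assay failure could understate coverage and prompt a redesign that detects the wrong serovar. Database serovars are predictions, and even the program that made them may answer differently in your hands. Allow for something like one call in twenty changing, mostly toward a single relative. That figure rests on narrow evidence without laboratory confirmation, and the cause is unknown, so measure your own rate.

1. Retype every genome, including those that contain the target. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies. Record the stored call and SISTR's antigen, core genome MLST (cgMLST) and overall calls separately.
2. For each pair of sources, calculate agreement as matching calls divided by isolates compared. Sort conflicts by alternative serovar and differing antigen, tallying incomplete formulas apart.
3. Set aside probable mixtures, which show several bettercallsal serovars and SISTR quality warnings. SeqSero2 can combine antigens from two strains into a third serovar's formula.
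4. Add references for each alternative serovar, preferably confirmed in a laboratory.
5. Build a tree of the contested locus, using fliC or fljB for H antigens and rfb for O antigens. Include references and undisputed genomes.
6. Cluster the cgMLST allele profiles, then cluster pangenome gene content separately.
7. Relabel or remove a group when local calls, the antigen tree and clustering all oppose the stored name. A dissenting cgMLST label does not overrule them, since it names the nearest reference and can give an antigenically different relative the original name. Seven-gene MLST can also miss the difference.
8. Leave a group unresolved if genome similarity alone supports renaming it. One serovar can comprise several distant lineages.

Calculate coverage with and without unresolved groups, and test representatives with antisera before changing the primers. Describe the result as concordance, because bettercallsal also inherits database labels. The panel will still omit true Montevideo genomes filed under other names.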